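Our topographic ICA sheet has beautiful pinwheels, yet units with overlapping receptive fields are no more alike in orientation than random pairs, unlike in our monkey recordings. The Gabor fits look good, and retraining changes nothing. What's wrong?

Probably nothing is wrong with the training. Standard topographic ICA groups units by energy correlations, giving you pinwheels, but is only locally retinotopic, so distant domains can cover the same spot with orthogonal orientations. Monkey V1 is smoothly retinotopic, so its domains carry over into visual space. I'd check three things, in this order.

1. The domains probably vanish in visual space. Plot each well-fitted unit at its Gabor center, colored cyclically by orientation, without smoothing. Split the units into 4 equal orientation ranges, repeating with 5 and 6. For each class of M units, histogram the centers in B equal spatial bins, with B near M, and compute D = Σ p log(pB), where p is each occupied bin's fraction. Compare with 10,000 sets of M uniformly random points in the same region. Typical or low D counts against domains, provided the test detects synthetic ones with your unit count, field size and realistic scatter. High D may just reflect uneven placement, so also shuffle orientations among the centers.

2. The sheet probably has weak retinotopy. Color it by the fitted Gabor centers, separately for x and y, and look for patchiness. You could restrict each unit to a local input window that moves smoothly across the sheet, using patches several receptive fields wide, then retest. Larger patches, wider pooling or another nonlinearity alone are unlikely to help.

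3. The decorrelation constraint may be too strong. Standard topographic ICA forces filters to be orthogonal in whitened space, so overlapping units can share an orientation only by differing in phase, frequency or exact position, while real V1 is far more redundant. Suspect this if, at matched cortical distance, overlap predicts similarity in the monkey but not in the model. Try topographic sparse coding that is two to four times overcomplete, without orthogonality, but keep the local windows, since overcomplete models can scramble too.

Before rebuilding, confirm that your orientation differences wrap at 180° and that immediate sheet neighbors come out as similar. With those pinwheels they must, so a failure would point to an indexing or angle bug. Monkey cells recorded together are often cortical neighbors, so also sample the model with virtual electrodes matching your real spacing, in units of column spacing. Agreement there won't rescue a map that is scrambled in visual space.

If the scrambling is confirmed, report it as a limitation of the model, showing both maps, and compare with GCAL, which has retinotopy and local excitation built in.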